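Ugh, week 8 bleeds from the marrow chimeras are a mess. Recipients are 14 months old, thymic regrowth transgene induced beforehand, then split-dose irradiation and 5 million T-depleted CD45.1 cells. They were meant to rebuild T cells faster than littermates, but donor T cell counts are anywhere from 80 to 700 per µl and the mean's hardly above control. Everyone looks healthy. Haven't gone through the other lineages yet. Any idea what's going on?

My first suspect is uneven engraftment, and the other lineages are the quickest test. In your existing files, plot each mouse's donor T cell count against granulocyte chimerism and donor B cell count. Healthy appearance doesn't exclude a poor graft, since host marrow can recover.

1. If the mice with few T cells also have low donor myeloid and B cells, blame the injection or irradiation. Granulocytes should be over about 90% donor after lethal conditioning. Check injection order, irradiator position and body weight. Next time, warm the tails or inject retro-orbitally, remix the cells between mice and log doubtful injections.

2. If engraftment is uniformly high and mainly the transgenics scatter, suspect variable regrowth or loss of the expanded epithelium after irradiation. Check induction records, though if your transgene is Myc, even successful induction may enlarge only a minority of thymi. In future, scan the thymus before and after conditioning. If only some have regrown at the first scan, analyze enlarged and unenlarged mice separately and size later cohorts accordingly. If the benefit disappears after conditioning, try continuing induction through recovery, shielding the thymus or using busulfan.

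3. If engraftment is good and both groups scatter, you may just be early. Old thymi repopulate slowly, so small differences in onset produce large differences at week 8. Rebleed at weeks 10, 12 and 16 and compare trajectories.

4. If the high counts are mostly CD44-high cells, peripheral expansion is obscuring thymic output. Compare donor CD44-low, CD62L-high cells instead, and verify the next graft's T cell depletion.

5. If all absolute counts rise and fall together while percentages hold steady, suspect clots or cell loss. Repeat with EDTA blood and counting beads in a lyse, no-wash protocol.

Keep this cohort going, and set any engraftment cutoff blind to genotype. At the end, collect thymus weights, donor double-positive counts and epithelial cell numbers. Bigger thymi without more naive cells would point to export or peripheral survival, whereas similar thymi in well-engrafted mice would mean the regrowth either never happened or didn't last.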